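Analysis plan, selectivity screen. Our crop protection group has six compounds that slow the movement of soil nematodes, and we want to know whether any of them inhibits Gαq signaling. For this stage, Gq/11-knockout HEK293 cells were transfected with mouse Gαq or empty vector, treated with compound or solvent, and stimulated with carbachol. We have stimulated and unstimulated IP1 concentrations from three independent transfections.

The standard analysis applies. A nematode Gαq can stay silent in these cells until the chaperone RIC-8A and extra M3 receptor are supplied together, even when neither helps alone. Laboratories report mixed results on that, so any later worm construct will need its own check. These plates contain mouse Gαq, which responds through endogenous M3 without either addition. We will subtract unstimulated from stimulated IP1, confirm that solvent-treated Gαq cells exceed the vector control, and express each compound's response as a percentage of the solvent response within each transfection.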